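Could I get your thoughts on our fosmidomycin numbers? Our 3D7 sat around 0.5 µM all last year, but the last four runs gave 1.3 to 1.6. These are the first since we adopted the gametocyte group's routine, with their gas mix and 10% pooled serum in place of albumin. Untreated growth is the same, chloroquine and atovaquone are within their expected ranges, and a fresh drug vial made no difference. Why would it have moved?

My best bet is lipid in the serum, with the gas mix second. Four consistent runs with normal growth and controls suggest a real effect of the new conditions.

- Parasites salvage external prenols for protein prenylation, partly bypassing fosmidomycin's block. Even 10% serum may supply enough, probably as geranylgeraniol. Salvage matters only once isoprenoid synthesis is inhibited, which fits your unchanged growth and control drugs. Lipid-rich albumin also contains geranylgeraniol, so check whether your serum really protects more. Protein binding is unlikely, because fosmidomycin binds very little.
- The gas could change oxygen tension or medium pH. Either might affect the glycolytic supply of substrate that competes with fosmidomycin, without moving your control drugs.
- Starting stage or assay length could contribute if these also changed with the routine.

Split one synchronized ring culture four ways, testing albumin and serum under each gas. Allow two cycles to adjust, then run the same drug dilutions for 72 hours with the same red cells, checking the equilibrated pH. Whichever change restores 0.5 µM identifies the cause. Include wells with 200 µM isopentenyl pyrophosphate, which should rescue growth if inhibition is still on target.

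If the shift follows the serum, compare whole and delipidated portions of that pool. Dialyze away the extraction solvent and supplement the delipidated medium with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. Center its dilutions about threefold lower. A lower IC50 with normal growth would support salvage.

If all four original conditions stay high, thaw last year's 3D7 and check your working line's identity, especially if the gametocyte group handles other strains.

For continuity, I'd keep drug assays in the old conditions. If you need serum, reserve one pool, establish a new baseline and report results relative to 3D7 run alongside.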